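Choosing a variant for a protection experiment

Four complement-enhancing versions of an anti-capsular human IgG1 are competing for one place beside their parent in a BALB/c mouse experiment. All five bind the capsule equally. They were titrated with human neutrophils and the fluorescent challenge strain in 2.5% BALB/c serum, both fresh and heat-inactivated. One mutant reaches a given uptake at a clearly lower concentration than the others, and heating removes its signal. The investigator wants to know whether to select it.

Candidates are usually ranked straight from their uptake curves, which can mislead a mouse study when the only complement is human. A wild-type IgG1 that looks nearly inactive there may work in mouse serum and protect mice, so the mutant's advantage is overstated. These curves, however, were obtained in the recipient strain's serum, with a heated control, so that mismatch is absent. Read them as they stand and select the leading mutant. Express its advantage as the parent concentration divided by the mutant concentration giving equal uptake, and test both antibodies in the mice.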